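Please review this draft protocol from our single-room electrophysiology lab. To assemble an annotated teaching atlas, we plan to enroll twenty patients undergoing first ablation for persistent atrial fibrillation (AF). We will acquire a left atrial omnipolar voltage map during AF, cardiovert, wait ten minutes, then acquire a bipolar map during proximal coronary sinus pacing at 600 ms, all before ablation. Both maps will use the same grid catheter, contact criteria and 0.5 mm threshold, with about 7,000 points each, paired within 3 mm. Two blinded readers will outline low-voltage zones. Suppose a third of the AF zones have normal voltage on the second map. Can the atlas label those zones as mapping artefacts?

Let's take the threshold as 0.5 mV, assuming "mm" is a typo. To call a zone an artefact, we need the first map to have misreported the signal present at the time.

We have the same catheter and contact criteria, dense sampling and blinded readers, so poor contact or reader bias is unlikely to explain a third of the zones. Cardioversion can shift the geometry, but with 3 mm pairing we would expect trouble mainly at borders and in small patches. Ten minutes may not allow full electrical recovery, though any lingering voltage depression would work against the normalization we see.

We also switch from omnipolar to bipolar processing. Omnipolar voltage approximates the largest bipolar amplitude over all directions, so for the same activation it generally reads as high or higher. That makes it a poor explanation for lower values on the first map.

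But we have also changed what the tissue is doing. During AF, rapid activation meets partly recovered myocardium, and wavefronts slow, fragment and collide, producing smaller electrograms. Pacing at 600 ms allows recovery and more synchronous activation. A site could therefore read 0.3 mV in AF and 1 mV during pacing, with both measurements correct. Using one cutoff does not make those states equivalent.

Could we still say that the AF map falsely indicated scar? Normal paced voltage argues against dense scar, but patchy fibrosis or rate-dependent conduction abnormalities can escape detection at one slow rate from one direction. Our second map cannot distinguish those from healthy muscle activated chaotically.

So we should not label these zones artefacts, because we would run a serious risk of teaching students to dismiss real physiology as measurement error. We can keep the acquisition protocol and label them "low voltage in AF, preserved during coronary sinus pacing", explaining that rhythm dependence is the likely cause and that the underlying tissue state is undetermined.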